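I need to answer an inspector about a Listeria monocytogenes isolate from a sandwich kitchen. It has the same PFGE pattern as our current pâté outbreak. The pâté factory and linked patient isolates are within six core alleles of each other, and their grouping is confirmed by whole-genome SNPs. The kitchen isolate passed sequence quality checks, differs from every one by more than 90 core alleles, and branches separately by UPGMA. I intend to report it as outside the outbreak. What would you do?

The telling detail is the gap of more than 90 alleles, set against only six within the outbreak. Your reading is sound, and I would exclude the kitchen isolate.

Trouble with PFGE matches comes when an outsider is just a handful of alleles away, comparable to the spread among true members. A threshold may then capture it, and UPGMA may attach it before a more divergent member. That calls for neighbor joining and close attention to how alleles were called. Here the separation is about fifteen times the outbreak's diversity, and such settings are very unlikely to alter the conclusion.

Use your existing dendrogram and quote both distances. Add the kitchen isolate to your established SNP analysis as the normal confirmation. Tell the inspector that PFGE samples too little of the genome to distinguish these strains, and that sequencing does not support a link to the pâté cases. File that alongside the traceback records. The kitchen still has Listeria contamination of its own, which needs the usual follow-up.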